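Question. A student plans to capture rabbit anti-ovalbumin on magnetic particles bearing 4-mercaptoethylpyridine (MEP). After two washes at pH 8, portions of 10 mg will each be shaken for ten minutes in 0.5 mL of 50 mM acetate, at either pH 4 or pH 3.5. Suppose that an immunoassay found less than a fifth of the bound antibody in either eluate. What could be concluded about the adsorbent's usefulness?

Model answer. Both treatments set a little dilute solution against a lot of solid. When the liquid is never renewed, the solid can use up some of its buffering, and whatever detaches stays close enough to bind again. Two conditions that share these limits can fail together, even though the binding is readily reversible.

Here each tube contains 20 mg/mL of particles in the same weak acetate, and only the starting pH varies. The student might decide that MEP holds this antibody irreversibly, and reject a serviceable adsorbent. The result would show only that these two eluents recover little at this density.

In concentrated MEP suspensions, acetate strength and particle concentration can govern release more than acidification below pH 4 does. Where 50 mM frees under a fifth, 0.5 M at pH 4 can free about three quarters, though with more contaminating protein. Improved buffering probably contributes, but salt itself may also loosen binding. Not every laboratory finds this, so it needs testing.

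Before judging the particles, the student should hold pH 4 and 20 mg/mL constant and compare 0.05, 0.1, 0.5 and 1 M acetate. Release is eluted antibody divided by feed antibody less that in the unbound and wash fractions. It should be measured by immunoassay, since total protein increasingly flatters the stronger buffers.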